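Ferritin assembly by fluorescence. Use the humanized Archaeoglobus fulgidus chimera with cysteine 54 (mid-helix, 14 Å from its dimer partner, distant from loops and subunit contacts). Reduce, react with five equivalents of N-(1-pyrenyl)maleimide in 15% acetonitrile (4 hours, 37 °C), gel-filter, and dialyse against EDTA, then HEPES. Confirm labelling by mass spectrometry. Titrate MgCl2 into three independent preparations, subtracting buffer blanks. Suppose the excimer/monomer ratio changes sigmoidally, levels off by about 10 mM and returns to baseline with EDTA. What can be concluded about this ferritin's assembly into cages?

The first thing I would weigh is whether pyrene changes the assembly it is meant to report. Each label adds about 300 Da to a roughly 20 kDa subunit, or 1.5%. Twenty-four labels occupy roughly 10 nm³, against a cavity of about 270 nm³, so crowding is negligible. To create or abolish assembly, pyrene would have to disturb the contacts between dimers or supply competing sticky ones. Your site is away from those contacts, and neighbouring pyrenes can partly bury each other. A modest shift in midpoint is plausible, but hydrophobic aggregation would be unlikely to reverse completely with EDTA.

I would also check whether the plateau could reflect something running out. Assuming tens of micromolar subunit, millimolar magnesium is in roughly hundredfold excess, so protein binding barely depletes it. Dialysis into HEPES should leave far too little EDTA to create a millimolar threshold. For the reversal, EDTA must exceed the magnesium and the pH must hold, since chelation releases protons.

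The remaining concern is that the excimer forms within a dimer, so it senses assembly indirectly, through changes in pyrene packing. Magnesium could alter that packing without building cages. However, 10 mM MgCl2 adds only about 30 mM ionic strength, magnesium is not an effective pyrene quencher, and this chimera is known to assemble at millimolar magnesium. A separate local transition over the same range is the less likely explanation.

You can conclude that the labelled ferritin undergoes a reversible, apparently cooperative, magnesium-dependent transition that is complete by about 10 mM, most likely the conversion of dimers into cages. The unlabelled protein probably behaves similarly. Report the midpoint as an apparent value for the conjugate at your protein concentration. The ratio does not count subunits, so stating the yield of complete 24-mers would take a size measurement, such as gel filtration with and without magnesium.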